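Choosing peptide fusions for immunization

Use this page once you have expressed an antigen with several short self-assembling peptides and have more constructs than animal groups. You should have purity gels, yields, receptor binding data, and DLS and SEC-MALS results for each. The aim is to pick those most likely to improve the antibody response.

The usual first move is to keep whatever forms particles. Avoid that filter, because fusions that look monomeric on both instruments can still be substantially better immunogens than unfused antigen. Behavior in dilute buffer may not reflect behavior in tissue.

1. Reject only for poor purity, precipitation, low yield or loss of native binding. Note the size and retain monomeric fractions. This step matters most, since nothing downstream can recover a discarded candidate. Require assembly only if the product must be a defined particle or the epitopes need oligomerization.

2. Compare dissociation by SPR, because avidity may betray weak association. Flow equimolar fusion and unfused antigen separately over immobilized receptor, for example at 200 nM for two minutes, then buffer for fifteen minutes. Graph ln(R/R0) versus time, where R/R0 is the response relative to the start of dissociation. The slope equals −koff for simple binding.

3. Run about six replicates, because a small shift can hide in scatter. Count slower dissociation or a higher receptor ELISA signal in a construct's favor, but never reject for lacking them.

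4. If animals allow, inject comparably dye-labeled fusion and unfused antigen into opposite footpads, so that each mouse is its own control. Image the popliteal nodes through at least 72 hours, because a single early image can rank the pair backward.

5. Assign groups from these clues, prior evidence of assembly and peptide diversity, deliberately including apparent monomers. In a tie, prefer small or shielded scaffolds, since large cages tend to provoke strong responses against themselves.

6. Immunize beside unfused antigen with the same domain boundaries, dose and adjuvant, so that differences reflect the fusion. Assay neutralization and titers against both antigen and scaffold.

7. Compare every screening measurement with the outcome. The evidence is narrow, and neither dissociation nor retention is an established predictor or has a pass mark.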